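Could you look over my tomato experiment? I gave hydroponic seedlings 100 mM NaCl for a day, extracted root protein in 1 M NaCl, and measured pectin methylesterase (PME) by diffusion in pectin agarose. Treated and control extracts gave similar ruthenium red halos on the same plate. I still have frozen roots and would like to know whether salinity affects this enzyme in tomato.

Both extracts went through 1 M NaCl and into one gel, so the ionic difference between your roots was gone before you measured anything. In Arabidopsis, salt appears to stimulate existing PME without increasing its amount. If tomato behaves likewise, matching halos are expected, but that needs testing.

Re-extract with 500 mM KCl, making at least three independent preparations. Most importantly, put the salt in the gel. Divide each preparation between plates with and without 100 mM added NaCl, loading 5 µg protein in equal buffer volumes. Include boiled extract on both, since salt could alter staining. Incubate overnight at 37°C, stain, and compare halo areas within each preparation. Repeat your original comparison on plain plates to measure extractable activity.

Then examine the roots' own pectin. Make hot-water extracts of alcohol-insoluble residue, spot 5 µg total sugar on nitrocellulose, and probe for de-esterified pectin with 2F4, backed by LM18.

Bigger halos with salt, unchanged extractable activity and stronger signals from treated walls would support activation, although inside the root it remains an inference.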